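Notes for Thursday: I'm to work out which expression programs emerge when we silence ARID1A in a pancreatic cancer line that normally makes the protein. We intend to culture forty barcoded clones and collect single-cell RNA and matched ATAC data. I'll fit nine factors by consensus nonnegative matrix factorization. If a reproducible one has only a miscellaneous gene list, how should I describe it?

Both "junk" and "new subpopulation" would be premature. ARID1A-depleted pancreatic cultures produce a recurrent factor that carries real biology even though coexpression stays weak in its highest-usage cells. Enrichment alone would miss that.

What I need most is a chance comparison: 30 nine-factor refits, each after scrambling genes independently across cells. I expect my factor's top cells to be less alike than those of scrambled factors. I also expect clone usage to track ATAC peak entropy, which I'll read alongside depth and mean accessibility. I'll keep the factor and, with that support, describe it as chromatin-associated variation.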